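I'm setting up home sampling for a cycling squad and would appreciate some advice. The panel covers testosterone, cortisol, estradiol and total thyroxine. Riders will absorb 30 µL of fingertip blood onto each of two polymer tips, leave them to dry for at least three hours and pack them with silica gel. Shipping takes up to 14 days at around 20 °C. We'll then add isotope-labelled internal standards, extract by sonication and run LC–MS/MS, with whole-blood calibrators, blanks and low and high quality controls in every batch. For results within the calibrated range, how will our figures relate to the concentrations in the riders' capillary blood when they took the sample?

Each tip takes up a fixed volume, largely independent of haematocrit, so accuracy depends mainly on what happens before the internal standards arrive. Any hormone lost during shipping would go uncorrected, and freshly prepared quality controls would not reveal it.

For degradation to matter, it would have to remove roughly 15% or more, comparable to the usual assay tolerance. These four hormones are fairly robust small molecules, however, and drying largely stops enzymatic conversion and hydrolysis. Two weeks at 20 °C with silica gel is mild treatment, so losses should be small relative to that tolerance. Damp or overheated tips would be more vulnerable, but the plan provides for drying and moderate temperatures.

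Incomplete extraction is a related concern, because standards added afterwards cannot fully mimic hormone dried into the polymer. Whole-blood calibrators dried on the same tips and extracted identically cancel most of this loss. Only a difference in recovery with age or haematocrit remains, and sonication should keep that modest. Holding some quality-control tips for 14 days would check both stability and recovery.

Within the calibrated range, the figures from properly filled tips should therefore closely match the riders' capillary blood concentrations at collection, to roughly 15%, or 20% near the lower quantification limit, with no shipping correction needed. They will be total whole-blood concentrations, generally lower than serum values, so serum reference ranges should not be applied directly.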